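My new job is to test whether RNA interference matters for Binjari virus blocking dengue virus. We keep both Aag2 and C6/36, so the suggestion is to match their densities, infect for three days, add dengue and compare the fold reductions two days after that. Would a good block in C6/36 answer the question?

No, because Binjari costs RNAi-deficient C6/36 cells more than half their viability in roughly four days, however carefully I seed them. I suspect that makes the block look bigger, and dengue-only controls wouldn't warn me. I'll check Binjari-only and uninfected triplicates of each line by microscopy and MTT on days three and five. To compare the lines at all, I need both similarly healthy through harvest, with dengue present too, and carrying similar amounts of intracellular Binjari. Short of that, I'll take my exclusion figure from virus-cleared Aag2 and make no claim about RNAi.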